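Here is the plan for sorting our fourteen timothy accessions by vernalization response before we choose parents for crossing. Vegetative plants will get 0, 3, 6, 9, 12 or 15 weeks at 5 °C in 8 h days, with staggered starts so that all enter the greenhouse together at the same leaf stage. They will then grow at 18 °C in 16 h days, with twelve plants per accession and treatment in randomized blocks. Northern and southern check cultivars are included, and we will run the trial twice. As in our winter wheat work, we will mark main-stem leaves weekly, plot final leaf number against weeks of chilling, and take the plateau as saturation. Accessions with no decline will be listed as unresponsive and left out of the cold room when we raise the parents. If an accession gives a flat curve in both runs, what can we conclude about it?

Final leaf number works in winter wheat because an unchilled apex keeps making leaves, often adding five or ten before it turns reproductive. Timothy depends much more on long days, and many types head without any cold. Chilling may still bring heading forward or increase the number of tillers that head, with little change in the main stem's leaf count.

I doubt that noise would hide a large response. If plants within an accession vary by about two leaves, 24 plants per treatment give a standard error near 0.6 leaf for a difference. You should see a drop of two leaves, but could miss a drop of one, which at 18 °C represents roughly five to seven days. Fifteen weeks at 5 °C could also add four or five leaves, but your staggered starts remove that bias by matching leaf stage on entry.

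There is also a floor. A plant entering the greenhouse already has several more leaves initiated inside the shoot. If 16 h days induce the unchilled plants promptly, all treatments will finish near that minimum. Conversely, 16 h may be marginal for your northernmost material, so daylength could limit flowering whatever the chilling. Timothy can elongate stems that remain vegetative, and those have no true final leaf number. Counting only plants that head could then flatten the curve by dropping the very plants that needed cold.

The largest effect for crossing may lie outside the main stem altogether. A plant with ten tillers could give two heads without chilling and eight with it, a fourfold difference with identical leaf counts. Repeating the trial would reproduce that blind spot. A declining curve in the northern check would be reassuring for that cultivar, but would not show that every accession responds through leaf number.

So two flat curves would let you conclude that chilling has little effect on main-stem leaf number under these conditions. I am confident that this alone does not establish that the accession is unresponsive, though some may well be. Keep the trial, and on the same plants record heading date and heads per plant, counting those that never head as zero heads. Leave an accession out of the cold room only if its unchilled plants head about as promptly and fully as its chilled ones.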